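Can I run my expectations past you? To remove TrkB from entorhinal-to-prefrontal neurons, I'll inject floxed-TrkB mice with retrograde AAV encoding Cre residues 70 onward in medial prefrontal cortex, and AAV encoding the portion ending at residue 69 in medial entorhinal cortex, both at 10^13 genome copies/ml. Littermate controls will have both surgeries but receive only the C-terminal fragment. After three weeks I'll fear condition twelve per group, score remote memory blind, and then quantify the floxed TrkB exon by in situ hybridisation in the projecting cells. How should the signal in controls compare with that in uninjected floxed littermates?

Let's draw what a control neuron contains: two floxed alleles and plenty of Cre lacking its first 69 residues. That fragment retains the catalytic tyrosine, so we should ask whether it can recombine alone, given a high titre, weeks of expression and an irreversible reaction.

Now we mark what is missing. Cre tolerates losing its short, flexible N-terminal tail, but this cut also removes the first two helices, which help grip loxP and hold neighbouring subunits together. Recombination needs four subunits assembled productively on two sites, so having the active site is not enough. To lower the mean signal by even 10%, we would need excision of roughly one allele in ten, far more than the trace activity we would expect. The other fragment has no catalytic domain and is absent from controls anyway.

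Could surgery or conditioning shift TrkB expression? Briefly, perhaps, but we measure weeks later, and a large lasting change is unlikely away from the needle track.

So we expect controls to show essentially the same floxed-exon signal as uninjected littermates, comparing equivalent entorhinal cells. A clear reduction should appear only in neurons that receive both fragments and reconstitute Cre.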